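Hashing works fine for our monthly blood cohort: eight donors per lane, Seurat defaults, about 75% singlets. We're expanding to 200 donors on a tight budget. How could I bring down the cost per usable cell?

I'd pool more donors, load more cells and demultiplex by genotype. That spreads the lane cost and usually recovers many of the cells hashing leaves unassigned.

1. Pool about 16 donors per lane, counting each carefully and balancing study groups across pools. About 94% of doublets will then contain two donors and be detectable.
2. Aim for 30,000 to 40,000 recovered cells on GEM-X, or 20,000 to 25,000 on Next GEM. Both exceed the standard specification and give roughly 12 to 20% doublets, which you still pay to sequence.
3. Assign cells with cellsnp-lite and Vireo. Inexpensive SNP arrays link the clusters to named donors, provided consent covers genotyping. Keep repeat samples from one person in separate pools.
4. Sequence to about 20,000 read pairs per cell, topping up only if needed. For eQTL work, 10,000 is often enough.

First, check what your missing 25% contains. If it's mostly negatives with good RNA, try deMULTIplex2 on the existing counts, which costs nothing. Do the same if doublets far exceed what your loading predicts, since Seurat's HTODemux may overcall them when tags are sequenced deeply. If it's mostly doublets that match your loading, you're already loading heavily and have less to gain.

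Pilot one lane with both hashes and genotypes before dropping the antibodies. If genotyping isn't possible, expand the hashing panel and titrate it, since a quarter to half the recommended amount often works. Also get a quote for 10x Flex, which can be cheaper at this scale if probe-based expression is enough.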